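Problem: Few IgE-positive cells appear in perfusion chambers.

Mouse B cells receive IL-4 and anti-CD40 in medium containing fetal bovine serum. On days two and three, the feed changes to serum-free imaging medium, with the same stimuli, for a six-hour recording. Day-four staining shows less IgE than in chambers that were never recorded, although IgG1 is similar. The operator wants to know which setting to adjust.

Adjust the imaging medium first. Serum supplies glucocorticoids that support IgE switching, and two short interruptions can lower IgE while sparing IgG1. Normal IgG1 therefore does not clear the medium.

Add 100 ng/mL corticosterone or dexamethasone to the feed throughout both recordings, then resume serum. Compare supplemented, unsupplemented and continuously serum-fed chambers with matched flow, illumination and solvent. Tune the dose until IgE matches the serum-fed level, since excess steroid can overshoot and tubing can absorb some of it.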